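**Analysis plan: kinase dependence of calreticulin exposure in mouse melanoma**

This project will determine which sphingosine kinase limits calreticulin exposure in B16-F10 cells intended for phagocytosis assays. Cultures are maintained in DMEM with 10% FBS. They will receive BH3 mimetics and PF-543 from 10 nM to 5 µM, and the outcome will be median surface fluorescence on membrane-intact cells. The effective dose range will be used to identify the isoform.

A quick assignment from cultures in growth medium could credit SphK2 with an effect that SphK1 inhibition can produce alone. FBS contains sphingosine-1-phosphate (S1P), which may replace what the inhibited enzyme stops making. Verifying enzyme inhibition would not reveal this.

**Conditions.** The primary analysis will therefore use cells rinsed 24 hours after plating and treated in 5% delipidated FBS. Ordinary FBS at 5%, from the same lot, will serve as the comparator. Every inhibitor dose will be run with and without a stimulus set to be submaximal in that medium.

**Endpoint.** Enhancement will equal fluorescence with mimetics plus PF-543 divided by fluorescence with mimetics alone, within each medium and replicate. The primary dose is 100 nM, and 5 µM counts as nonselective.

**Interpretation.** A ratio reproducibly above 1 at 100 nM in delipidated serum will support sufficiency of SphK1 inhibition there. A persistent micromolar requirement, despite verified SphK1 inhibition, will favor SphK2 or off-target activity. A micromolar response in ordinary FBS alone will yield no assignment.

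**Validation.** The rationale rests on one human line, and delipidation can alter other lipids and free drug levels. We will add back albumin-bound S1P at the concentration measured in ordinary medium and confirm the isoform genetically in delipidated serum.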